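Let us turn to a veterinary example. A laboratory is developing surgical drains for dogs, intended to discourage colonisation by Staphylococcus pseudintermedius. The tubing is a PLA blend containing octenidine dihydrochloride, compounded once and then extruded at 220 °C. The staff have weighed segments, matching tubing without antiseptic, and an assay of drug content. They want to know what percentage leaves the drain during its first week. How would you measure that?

What catches a formulator's eye is the extrusion temperature. The salt in the bottle dissolves in water, but after such heating it may dissolve very poorly while remaining active. Water can then show next to no release from tubing capable of giving up most of its load. You need sink conditions, meaning ample spare dissolving capacity, for the heated drug.

First, give some powder the same thermal history: the compounding step, followed by, say, five minutes at 220 °C.

Second, mix 20 g Tween 20 with 980 g water, and determine how much of that powder dissolves at 37 °C. Everything else rests on this number.

Third, place each weighed segment in 20 mL of the solution, or more if needed to reach three times the drug load divided by that solubility. Set up parallel vessels with water and simulated wound fluid.

Fourth, shake at 100 rpm and 37 °C. Withdraw 1 mL at 1, 2, 4, 8, 24, 48, 72, 96 and 168 hours, replacing it with warm medium.

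Fifth, read absorbance at 280 nm. The media can absorb there, so calibrate in each and use plain tubing for blanks. If you prefer HPLC, verify that heated and unheated drug give matching peaks.

Sixth, calculate the fraction released as (CₙV + vΣCᵢ)/M. Here Cₙ is the current concentration, V the vessel volume, v the sample volume, ΣCᵢ the sum of earlier concentrations, and M the measured drug content.

Finally, extract the used segments to account for the remainder.

If release is high only in Tween, the medium was limiting. If it stays low everywhere and you recover the drug, the polymer retained it. Support for this approach is narrow, and Tween may also wet the polymer, so compare the powder's solubility before and after heating. Expect the dog's wound to receive less than Tween suggests.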